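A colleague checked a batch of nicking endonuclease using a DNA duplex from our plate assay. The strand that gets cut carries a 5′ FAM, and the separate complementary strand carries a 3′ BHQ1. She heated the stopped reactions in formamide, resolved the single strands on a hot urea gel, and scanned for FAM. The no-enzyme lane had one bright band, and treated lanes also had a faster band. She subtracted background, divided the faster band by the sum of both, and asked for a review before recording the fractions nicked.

Her calculation is appropriate. The question for a reviewer is whether the two fluorescent species give about the same signal per mole where they sit in the gel.

That becomes a concern when FAM and BHQ1 are attached to the same strand. The uncut molecule then keeps its quencher, but much of the quenching can disappear during denaturing electrophoresis, probably because BHQ1 is chemically altered. Such a substrate needs a brightness factor measured from gel standards, since one borrowed from a plate assay can seriously understate cutting.

In her duplex, BHQ1 belongs to the other strand, which was separated from the FAM strand by denaturation. Both measured species therefore contain one fluorophore and no quencher. The bright control band is just what this design should produce, however dark the duplex is in a well.

She should keep using P/(P + S), with P as the faster band's intensity and S as the full-length band's. Provided the scan is unsaturated, the fractions can go into the batch record as they stand.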